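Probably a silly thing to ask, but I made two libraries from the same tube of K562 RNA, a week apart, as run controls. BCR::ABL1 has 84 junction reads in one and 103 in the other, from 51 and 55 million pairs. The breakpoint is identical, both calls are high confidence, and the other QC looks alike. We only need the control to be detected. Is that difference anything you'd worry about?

No, that's good agreement, and both controls pass. Allowing for depth, you have about 1.6 and 1.9 junction reads per million pairs. Counts of this size vary by roughly 10 reads from sampling alone, so the gap is within ordinary noise, even before any variation from library prep.

Record BCR::ABL1 as detected in both and carry on. If you keep a control log, note the reads per million each time, since that makes a sustained drop easy to spot well before the control fails.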